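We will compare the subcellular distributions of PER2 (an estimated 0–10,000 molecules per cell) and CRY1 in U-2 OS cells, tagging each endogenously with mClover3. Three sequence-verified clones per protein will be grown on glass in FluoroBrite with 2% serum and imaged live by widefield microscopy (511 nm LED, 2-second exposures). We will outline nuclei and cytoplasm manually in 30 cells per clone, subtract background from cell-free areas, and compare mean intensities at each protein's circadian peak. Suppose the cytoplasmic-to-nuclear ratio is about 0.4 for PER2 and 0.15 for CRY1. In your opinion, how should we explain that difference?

My first thought is that the camera counts all green-yellow emission, whether it comes from mClover3 or from cellular flavins. Excitation at 511 nm and FluoroBrite both help, but subtracting a cell-free area leaves the cells' own fluorescence, which is mostly cytoplasmic.

Is that enough to matter? Even 10,000 molecules in a roughly picolitre nucleus make only about 17 nM, and any cytoplasmic pool would be more dilute. At that level I expect autofluorescence to rival the tag.

What would I see if both proteins were entirely nuclear? With one unit of cytoplasmic autofluorescence, nuclei reading 2.5 and 6.7 units would give exactly these ratios. CRY1 nuclei need only be about 2.7 times brighter, which is plausible given how scarce PER2 is. Every clone would reproduce the effect.

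So I would explain the difference most probably as dimmer PER2 signal against a shared autofluorescent background, and would not yet infer different shuttling or retention. I would image untagged parental cells identically, subtract their nuclear and cytoplasmic means separately, and check whether PER2 cytoplasm exceeds parental levels and falls after PER2 knockdown. A real cytoplasmic pool is possible, but these ratios do not demonstrate one.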